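A fibroblast from a freshly injured mouse heart can be full of the activation protein αSMA while its αSMA reporter stays dark. The reporter probably just runs late. Sort on fluorescence, and your negative tube contains many activated cells, making the two tubes look too much alike.

Now think of a dish given three plasmids. Seeing one reporter, you count a cell as expressing all three, but often it doesn't, and we don't know why. Your estimate of output per complete cell comes out low. In both examples, a supposedly uniform group is a mixture.

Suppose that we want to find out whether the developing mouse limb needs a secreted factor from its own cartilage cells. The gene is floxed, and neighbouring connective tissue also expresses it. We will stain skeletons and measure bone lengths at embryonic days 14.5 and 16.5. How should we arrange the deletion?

Once again we need a group that is uniformly altered, and every unaltered member narrows the contrast. Our mutant cartilage is the tube or the dish, and cells that keep the gene are the hidden admixture. They could sustain growth, leading us to credit only the connective tissue. Nor can we sort our way out, because their secretions will already have shaped the bone.

So remember that a standard early driver may miss what a later one finds. With Wnt5a in lung branching, Shh-Cre can do exactly that compared with Sox9-Cre, probably through partial deletion. Labs don't all agree, so treat it as something to test in limb. Choose two independent cartilage drivers, map where each acts, and include Cre-only controls. Probe the floxed exon in individual cartilage cells during growth, since a Cre reporter speaks only for its own locus. Until loss is nearly complete, report normal bones for that genotype and those stages without calling the gene dispensable.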